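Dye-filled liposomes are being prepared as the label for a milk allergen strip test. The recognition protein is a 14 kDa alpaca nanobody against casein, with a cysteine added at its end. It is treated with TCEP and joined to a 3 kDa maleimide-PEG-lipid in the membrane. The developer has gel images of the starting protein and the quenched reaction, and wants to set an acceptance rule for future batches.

The rule follows from how the bands arise. Each free thiol can take one lipid, so a protein with n lipids runs near M = 14 + 3n kDa, giving n = (M − 14) / 3.

The terminal cysteine alone yields 17 kDa. But burial does not reliably shield the internal disulfide, and 200-fold TCEP for 15 minutes at room temperature can release two more thiols. A membrane with 8 mol% maleimide can catch these, yielding 20 or 23 kDa. All three products deplete the free band, so its disappearance cannot distinguish them.

Acceptance therefore needs two high ratios, measured before dialysis: conjugate over total protein, and the 17 kDa band over all conjugate.

To raise the second, expose fewer thiols and offer fewer partners. Limit TCEP to 5 minutes, or 15 on ice, desalt at once, and use 4 mol% each of maleimide-PEG-lipid and methoxy-PEG-lipid.

Gel counts are inferences, and disulfide stability differs among nanobodies. Run harsh and mild reductions side by side, and check casein binding before fixing the specification.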